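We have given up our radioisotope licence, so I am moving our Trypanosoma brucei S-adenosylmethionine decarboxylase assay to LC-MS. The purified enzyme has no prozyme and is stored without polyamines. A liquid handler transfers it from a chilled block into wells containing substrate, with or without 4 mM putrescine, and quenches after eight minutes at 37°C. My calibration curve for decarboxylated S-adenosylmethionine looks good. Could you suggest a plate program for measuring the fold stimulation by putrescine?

Change the order of additions so that the enzyme spends two warm hours with putrescine before it meets substrate. Activation appears to be slow even at millimolar concentrations. Your present program would probably collect product from partly activated enzyme and understate stimulation, whichever detector you use.

1. Dispense 25 µM enzyme in substrate-free assay buffer.
2. Add putrescine to 4 mM in half the wells and buffer to the rest.
3. Seal the whole plate and hold it at 37°C for two hours.
4. Start with a small volume of warm substrate, keeping putrescine at 4 mM in the treated wells.
5. Quench while product formation is linear, subtract blanks quenched at substrate addition, and divide the treated rate by the control rate.

The two-hour hold rests on a reported observation and is not a proven minimum. On your first plate, compare holds of 0, 30, 60, 120 and 180 minutes and look for a plateau. Basal activity reportedly survives two hours unchanged, but check your control wells, since a decline there would exaggerate stimulation.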